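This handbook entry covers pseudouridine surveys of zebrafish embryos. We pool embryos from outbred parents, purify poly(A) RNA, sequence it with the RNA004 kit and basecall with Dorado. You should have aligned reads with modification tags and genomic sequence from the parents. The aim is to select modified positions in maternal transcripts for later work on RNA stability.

Newcomers usually begin by filtering for U-to-C mismatch. Skip that filter, because RNA004 often leaves real pseudouridines with almost none.

1. Remove parental variants, since inherited differences can mimic modification.
2. Require 20 reference-matching reads classified as modified or canonical, because sparse counts are noisy. Leave C calls out, as they may be alleles or mismapped reads.
3. Run unmodified in vitro transcribed RNA with the same model and thresholds, since false calls depend on context. Results are provisional without it.
4. From each site's modified fraction, deduct the control's false-positive rate for its centred 9-mer, the span of the pore model. Keep and rank scores of at least 20%, so that background does not drive selection.
5. Grant high confidence only with independent evidence, such as chemical mapping of stage-matched embryos, because repeat runs can reproduce artefacts.
6. Check priority sites against matched modified and unmodified oligonucleotides. Outcomes in other labs are mixed, so this approach may not suit every context.
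7. Recalibrate after any model update, because background rates can shift.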